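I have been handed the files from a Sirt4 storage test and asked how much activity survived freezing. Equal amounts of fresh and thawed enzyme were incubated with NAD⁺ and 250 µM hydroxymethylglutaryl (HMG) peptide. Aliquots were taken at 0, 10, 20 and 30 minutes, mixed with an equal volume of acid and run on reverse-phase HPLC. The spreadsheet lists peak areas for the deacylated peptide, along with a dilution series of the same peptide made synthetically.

My first question is what the signal represents. Sirt4 with an HMG substrate would worry me if I were inferring product from nicotinamide release or NAD⁺ loss, because that peptide provokes extra NAD⁺ hydrolysis that leaves the lysine modified. These areas belong to the deacylated peptide itself, though, and it has its own standard curve. Any NAD⁺ spent unproductively adds nothing to that peak. I can use the data as they stand, with no coupling correction.

I will fit the standard curve, convert each area to a concentration and double it to account for the acid. Then I will plot product against time for each enzyme sample and take the slope over the linear portion. The enzyme amounts were equal, so the comparison is simple:

Activity retained (%) = 100 × thawed slope / fresh slope.

As always, I will make sure the sample peaks fall within the range of the standards. Then I can send back both deacylation rates and the percentage. This job needs no further bench work.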